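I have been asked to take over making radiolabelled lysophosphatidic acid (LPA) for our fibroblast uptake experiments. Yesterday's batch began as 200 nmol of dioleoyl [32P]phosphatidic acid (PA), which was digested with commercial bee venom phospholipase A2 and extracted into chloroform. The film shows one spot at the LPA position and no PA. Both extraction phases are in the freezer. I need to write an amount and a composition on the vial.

My first thought is 200 nmol each of LPA and oleic acid, but the film cannot tell me that. Bee venom enzyme can carry phosphatase activity that turns LPA into monoolein. That lipid would sit unlabelled in the chloroform while its 32P left in the water, giving me exactly this film. The evidence is only qualitative, so I have to test our lot.

I will repeat a small digest beside a no-enzyme control and count the input and both phases. Butanol re-extraction will separate stray aqueous LPA from inorganic phosphate. Then f = (digest phosphate counts − control phosphate counts) / input counts. If all the PA passed through LPA, a batch contains 200(1 − f) nmol of LPA and 200f nmol of monoolein before extraction losses.

I will also run yesterday's extract beside monoolein and oleic acid in hexane/diethyl ether/acetic acid, 60:40:1, and stain with primuline. If monoolein appears, I will purify the LPA by preparative TLC.

The amount on the vial will be recovered LPA counts divided by the PA's decay-corrected specific activity. For now, the description is "crude LPA with oleic acid and possibly monoolein."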